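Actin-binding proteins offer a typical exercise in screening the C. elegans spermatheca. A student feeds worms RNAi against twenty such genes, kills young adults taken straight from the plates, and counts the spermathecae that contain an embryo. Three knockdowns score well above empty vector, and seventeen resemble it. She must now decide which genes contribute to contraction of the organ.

She should advance the three and film the seventeen before discarding any. A knockdown can leave occupancy normal in crawling worms yet fail most transits under immobilization, possibly because body movement helps expel embryos. Larger counts would not remove that help. Immobilize live young adults, record an early ovulation until exit or for 30 minutes, and compare failures with identically mounted controls, counting unfinished transits as failures. Drop a gene only when both assays look normal. Evidence for such misses is thin, so describe these hits as defective under immobilization.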